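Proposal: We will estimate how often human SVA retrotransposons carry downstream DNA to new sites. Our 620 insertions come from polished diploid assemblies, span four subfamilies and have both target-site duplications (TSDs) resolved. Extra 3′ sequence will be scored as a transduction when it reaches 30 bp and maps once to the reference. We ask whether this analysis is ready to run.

Review: Assembly errors posing as extra sequence would be the usual objection, but polished insertions with resolved ends largely answer it.

My concern is that candidates are discarded on fixed criteria before anyone examines them. Criteria drawn from typical examples remove the atypical ones wholesale, leaving survivors that seem to vindicate the rule. In drug-pocket mapping, a probe-count cutoff borrowed from soluble proteins rejects many real pockets in membrane receptors, probably in part because other sites draw the probes away.

Here the vulnerable classes are short segments and segments with several matches. The rate will come out too low, and the typical length too high.

Real SVA 3′ transductions can be just 9 bp long, often consisting of the source element's own TSD. Longer ones can map repeatedly because sibling insertions in the reference carry them too. Please revise before running. Retain all non-SVA sequence before the downstream TSD, except poly(A) and isolated substitutions. Align insertions with short extras to candidate sources and their flanks, and accept bases that match immediately after a source's tail, starting with its TSD. For multiple hits, exclude probable transduced copies, which are followed by poly(A) or share a TSD pair with an SVA. Report the rate with and without short calls.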